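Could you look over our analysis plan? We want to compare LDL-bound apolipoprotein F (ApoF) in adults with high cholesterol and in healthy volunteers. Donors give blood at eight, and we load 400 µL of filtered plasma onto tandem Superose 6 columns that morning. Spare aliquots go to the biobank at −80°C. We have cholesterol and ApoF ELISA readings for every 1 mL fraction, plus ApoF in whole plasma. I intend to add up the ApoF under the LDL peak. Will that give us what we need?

Yes, that will work. LDL fractions become misleading when plasma has spent many months at −80°C, because ApoF gradually leaves LDL and elutes at about 96 kDa. For such samples, you must add that peak to the LDL peak. Your plasma was separated on the morning it was drawn, so it needs no correction.

1. Locate LDL from the cholesterol readings, and set its boundaries at the valleys in the ApoF profile. Keep the HDL-associated peak at 470 kDa outside them.
2. Multiply each LDL fraction's ApoF concentration by its 1 mL volume, and add the amounts.
3. Divide by the 0.400 mL loaded to get LDL-bound ApoF per mL of plasma. Expect roughly 1 µg/mL in people with normal lipids.
4. Check that the LDL and 470 kDa peaks together account for the ApoF loaded, with losses under about 10%.
5. Compare the groups using these values, as you planned.

Storage would only enter into the calculation if you returned to the biobank aliquots months or years from now.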